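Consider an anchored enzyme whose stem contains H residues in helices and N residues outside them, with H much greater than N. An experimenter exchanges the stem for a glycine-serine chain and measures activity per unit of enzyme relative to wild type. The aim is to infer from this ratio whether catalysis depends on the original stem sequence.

The customary choice of H + N linker residues confounds sequence with geometry. The stem reaches at most about 1.5H + 3.5N ångströms, whereas L flexible residues reach 3.5L. Equating these gives L = (1.5H ÷ 3.5) + N, roughly half the original count. Because chains coil, this is an unvalidated estimate, and erring in either direction can cost activity. Therefore test a minimal linker, this intermediate and the full count. A required sequence predicts that every replacement falls short. It follows that the best replacement decides, and one full rescue refutes the requirement under those conditions.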